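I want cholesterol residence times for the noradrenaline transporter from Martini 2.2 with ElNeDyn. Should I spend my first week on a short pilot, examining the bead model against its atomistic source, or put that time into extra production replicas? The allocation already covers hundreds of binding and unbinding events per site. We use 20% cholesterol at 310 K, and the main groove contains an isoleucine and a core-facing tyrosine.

Most people would fret about sampling, but hundreds of events per site should give you adequate statistics.

More important is that you're timing departures from a pocket whose walls are only partly secured. If a model lets a wall move to the wrong position, further repeats just measure the wrong pocket more precisely.

Your network connects backbone beads and leaves the tyrosine able to rotate into the membrane. This can considerably alter cholesterol binding without showing in backbone RMSD. Obstruction would probably shorten visits, while new contacts might lengthen them, and either way you'd report an artefact as the transporter's kinetics.

Take the pilot, and use it to check side-chain orientations. Run a few microseconds, comparing each bulky groove residue's tip-to-core distance with the mapped atomistic value. Restrain only those that stay lipid-exposed when experimental structures and atomistic simulations consistently put them inward. Use an internal distance, so that the protein can still tilt and diffuse, with a starting force constant of RT/σ², where σ is that distance's atomistic standard deviation. Begin again from the native orientation, and keep the restraint for every production run.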